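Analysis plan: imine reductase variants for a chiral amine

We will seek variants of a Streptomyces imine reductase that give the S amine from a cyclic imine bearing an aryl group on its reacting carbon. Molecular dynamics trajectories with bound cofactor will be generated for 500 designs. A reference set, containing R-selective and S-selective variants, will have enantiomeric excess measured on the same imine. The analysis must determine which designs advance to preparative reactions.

Most people would first count near-attack conformations for each face and discard designs favouring R. For limonene epoxide hydrolase with cis-stilbene oxide, that approach gives the wrong enantiomer about half the time, and neither additional starting structures nor longer runs rescue it. Its performance in our enzyme must be checked, particularly given the aryl group.

**Validation will precede all filtering.**

1. We will run the intended counting protocol on the reference set.
2. We will report correct calls separately for each preference. Passing requires recovering both and beating a rule that always names the commoner one, since overall accuracy can conceal a missed minority.
3. If the protocol fails, no design will be excluded on counts.

**After a failure, we may compare transition states for a few designs.** This DFT approach is costly, and its slender evidence comes from highly selective epoxide hydrolases. It must first pass the same test on our references.

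4. We will cut a cluster containing the imine, the reacting portion of the cofactor, catalytic residues and pocket lining. Clusters of 319–354 atoms work for the hydrolase, though ours may differ. We will assign protonation, cap severed bonds and fix boundary atoms.
5. Both competing transition states will be optimised with B3LYP-D3(BJ)/6-31G(d,p).
6. Zero-point energies and SMD solvation, with dielectric constant 4, will be calculated at that level and added to 6-311+G(2d,2p) single-point energies.
7. The lower transition state will define the predicted enantiomer. We will not rank by the gap, because errors of about 5 kJ/mol, sometimes larger, could put the best design last. For weakly selective variants, even the sign is unreliable.

**Measurement will decide advancement.** Candidates from a validated predictor will be assayed by chiral chromatography. If neither predictor passes, we will screen experimentally. Only designs with measured S selectivity will advance.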